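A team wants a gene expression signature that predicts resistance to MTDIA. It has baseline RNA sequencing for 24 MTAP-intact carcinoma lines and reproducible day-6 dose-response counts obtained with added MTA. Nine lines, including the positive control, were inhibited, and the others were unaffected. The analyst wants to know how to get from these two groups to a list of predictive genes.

A cell count reflects all growth since dosing, so inhibition that starts late leaves early counts unchanged. As a simple model, let controls grow at rate g, and let dose c reduce that rate by k(c) after a lag L. The lag might reflect increased MTAP, although that is unproven. The treated-to-control ratio is then 1 until L, and afterward

R = exp[−k(c)(t − L)].

Setting R = 0.5 gives k(IC50) = ln 2/(t − L). If L is near six days, no dose halves the day-6 count, yet nanomolar doses may do so by day 12. A positive control has its own lag and cannot reveal this. A signature built on the present groups could therefore confuse delay with resistance.

The labels must be established first. Treat for at least 12 days across a wide dose range with 0, 10 and 20 µM MTA, refreshing every two days and counting and replating every four. Calculate R against matching MTA-only controls, correcting for discarded cells. Because lags vary, continue until IC50s settle. Then compare expression, admitting only persistently flat lines to the resistant group.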